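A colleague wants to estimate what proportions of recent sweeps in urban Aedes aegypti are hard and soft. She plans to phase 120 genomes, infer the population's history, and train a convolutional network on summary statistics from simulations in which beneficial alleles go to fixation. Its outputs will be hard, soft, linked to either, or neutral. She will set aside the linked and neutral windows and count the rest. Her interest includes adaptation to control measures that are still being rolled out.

The counting step needs the most attention, because ongoing adaptation includes alleles that have not fixed. On mosquito simulations, networks taught only completed sweeps detect roughly a fifth of centered partial hard sweeps and usually label the others linked. If an unfinished sweep looks to the network like the flank of a finished one, that would account for the label. In any event, those sweeps would vanish from her tally. Only about one in twenty is called soft, but that can be a fifth of the few she would count.

Not every lab sees the same behavior, so I would ask her to proceed as follows.

1. Simulate centered hard sweeps under her inferred history, stopping a few hundred each at frequencies of 0.3, 0.6 and 0.9. Add completed sweeps and neutral windows as controls, and tabulate the network's calls.
2. If the partial sweeps are often mislabeled, expand to nine classes by adding partial hard, partial soft and their two linked counterparts.
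3. Generate 2,000 examples per class with her missing-site masks and mispolarization rate. Draw final partial-sweep frequencies from 0.20 to 0.99 and soft-sweep starting frequencies up to 0.20.
4. Use 11 subwindows, with selection in the center or, for linked classes, in a random flanking subwindow. Add iHS and SAFE summaries, normalize each statistic across subwindows, and keep related statistics adjacent.
5. Compare both networks on held-out simulations, recording detection separately for each sweep type.

Detection of partial hard sweeps can reach about four in five, while roughly a quarter of partial soft sweeps still pass as neutral. Unequal losses affect a ratio, so the error rates belong beside her estimate.

If retraining improves detection with little cost in false positives or the original classes, she should use the new network and count both partial and completed sweeps in her hard and soft totals.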